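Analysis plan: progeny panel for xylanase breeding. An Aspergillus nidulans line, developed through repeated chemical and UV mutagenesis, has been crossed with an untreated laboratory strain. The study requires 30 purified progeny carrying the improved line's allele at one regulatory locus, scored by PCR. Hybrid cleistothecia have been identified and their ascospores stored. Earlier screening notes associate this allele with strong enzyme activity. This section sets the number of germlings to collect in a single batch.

The sample size will rest on the allele's measured frequency among all viable progeny of this cross. Mutagenized parents often carry rearrangements and harmful mutations that eliminate some meiotic products. Linked alleles can therefore be scarce even in a random sample, and 1:1 segregation will be treated as unverified.

1. We will record the treatment history and any known rearrangements of both parents.

2. We will genotype a pilot of 100 viable isolates, with no selection for activity or vigour, and calculate the carrier fraction, p, and its 95% binomial interval. If the pilot cannot be run, we will budget for a pessimistic fraction and freeze spare ascospores.

3. The screening notes will not contribute to p. An allele can be enriched among strong producers while remaining uncommon in the whole population.

4. The average typing requirement is 30/p. For about 95% assurance, we will find the smallest n satisfying np − 1.645√(np(1−p)) ≥ 29.5. The budget will use this calculation at the lower confidence limit of p, divided by the proportion of picked germlings that become pure cultures. For illustration, p = 0.30 requires 100 isolates on average and 127 for assurance. A lower limit of 0.22 raises this to 176, or 220 germlings at 80% establishment.

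5. In both the pilot and the main batch, we will spread about 30 ascospores per plate, allow time for late germination, and pick every germling on each plate used. This avoids adding a preference for fast growers.

6. We will genotype the final panel alongside both parents and compare the carrier fraction and its interval with the planning value. Any shortfall will be made up from stored spores using the updated estimate.

The estimate will apply only to this parental pair. A skew alone will not be taken as proof that rearrangements caused it.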